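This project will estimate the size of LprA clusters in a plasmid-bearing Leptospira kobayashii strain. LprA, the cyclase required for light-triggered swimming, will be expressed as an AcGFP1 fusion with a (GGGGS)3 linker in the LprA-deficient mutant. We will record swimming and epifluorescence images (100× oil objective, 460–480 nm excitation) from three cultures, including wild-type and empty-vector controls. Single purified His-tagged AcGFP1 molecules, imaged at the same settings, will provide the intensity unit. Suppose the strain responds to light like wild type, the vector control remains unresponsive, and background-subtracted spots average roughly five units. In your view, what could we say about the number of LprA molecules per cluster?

You could say that a typical cluster in this strain contains roughly five fluorescent LprA fusion molecules. That is a reasonable estimate of cluster size, with the total somewhat higher if some AcGFP1 has not matured or has already bleached.

The estimate rests on fluorescence being approximately additive. A background-subtracted spot five times as bright as one AcGFP1 molecule, imaged at the same settings, holds about five emitting copies. Because the host lacks its own LprA, there is no untagged protein occupying places in the cluster and escaping the count.

Could the tag disturb LprA enough that you are counting a nonfunctional protein? If it did, the fusion should fail to restore light-triggered swimming, or restore it poorly. Instead, the strain responds like wild type while the empty-vector control stays unresponsive, so the construct supplies the missing activity. AcGFP1 is also monomeric and attached through a flexible linker, which makes clustering driven by the tag unlikely. There is no good reason here to discount the measurement on account of the fusion.

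Report the result as an average of about five molecules per cluster in the plasmid-complemented strain, together with the distribution of spot intensities and the variation among the three cultures. The calibration supports an approximate copy number, so the wording should not imply that every cluster is an exact pentamer.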